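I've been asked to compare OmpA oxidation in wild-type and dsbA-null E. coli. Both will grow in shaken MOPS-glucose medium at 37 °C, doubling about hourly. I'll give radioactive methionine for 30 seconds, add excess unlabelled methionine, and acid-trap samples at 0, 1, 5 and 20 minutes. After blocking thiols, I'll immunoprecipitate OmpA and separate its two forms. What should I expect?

Deleting an enzyme and looking for its product makes me wonder what else could supply that product. Plants with impaired cell-to-cell RNA movement can still show the bleaching used to report it, probably because the RNA has other ways to travel. Here, aerated cells oxidize OmpA without DsbA, so a measurement of the accumulated protein would make the mutant look nearly normal.

But that concealment requires the slower route to have finished before I look. My label marks only newly made molecules, and my first samples catch them within a minute or so, well short of the background reaction's five-minute half-time.

I expect wild-type OmpA to be oxidized almost at once. The mutant's should start mostly reduced, be roughly half oxidized at five minutes, and be largely oxidized by twenty. That delay is the result I need, so I'll use the shaken cultures as planned.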